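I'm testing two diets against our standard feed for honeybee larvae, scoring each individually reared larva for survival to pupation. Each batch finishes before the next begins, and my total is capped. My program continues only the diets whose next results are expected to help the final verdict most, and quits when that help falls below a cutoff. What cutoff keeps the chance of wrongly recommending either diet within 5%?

Choose your first-stage size before that cutoff. Discontinuing diets this way can breach 5% even without quitting early, possibly because a lucky diet stops being tested yet still gets recommended.

Check by simulation that a single full-size experiment has sufficient power and error to spare. Next, simulate equal survival with dropping enabled and quitting disabled. Keep adding a batch to the first stage until false recommendations occur in at most 5% of runs. Confirm power, then select the largest cutoff satisfying both requirements and validate it on new simulations.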